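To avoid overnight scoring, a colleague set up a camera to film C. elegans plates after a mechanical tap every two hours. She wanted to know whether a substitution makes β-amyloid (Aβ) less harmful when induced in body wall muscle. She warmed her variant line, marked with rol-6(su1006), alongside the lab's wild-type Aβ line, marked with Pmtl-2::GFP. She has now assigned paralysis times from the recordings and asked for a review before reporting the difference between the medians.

Reporting that difference could credit the substitution with a delay that comes with the marker. Although Rollers already move abnormally, they paralyze later in this assay than GFP-marked worms carrying the same construct. An inert substitution could therefore look protective, and filming the plates leaves that mismatch in place.

The essential revision is to record the variant again beside a Roller strain expressing wild-type Aβ in the same temperature-sensitive smg-1 background. She should film three populations per genotype, totaling over 100 worms, in each of at least three runs. From plots of the fraction not paralyzed, she can read the time to 50% paralysis, T50. The effect within each run is T50(Roller variant) minus T50(Roller reference).

If a delay remains, she should immunoblot samples taken about 24 hours after warming, summing Aβ monomer and oligomers and normalizing to loading. Lower expression can also resemble protection.

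The marker effect is unexplained and rests on a few strains from one laboratory. Filming both wild-type Aβ strains together would show its size on her equipment.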